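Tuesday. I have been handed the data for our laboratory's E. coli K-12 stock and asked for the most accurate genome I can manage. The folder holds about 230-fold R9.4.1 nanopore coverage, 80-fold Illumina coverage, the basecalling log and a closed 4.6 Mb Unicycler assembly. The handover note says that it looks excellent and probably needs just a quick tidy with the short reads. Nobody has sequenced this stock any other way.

A quick tidy would probably leave me a few dozen errors, and I should be able to reach a handful. This chromosome has rRNA operons and insertion sequences whose copies short reads cannot tell apart. Long reads can, which is the likely, though unproven, reason to use them for polishing first.

I must remember that medaka will make the assembly look terrible, with errors going from tens to thousands. Most will be homopolymer indels that Illumina reads fix easily. Only the end product counts.

Here is my order of work.

1. I'll check that Illumina depth is even. Wherever it is thin, medaka's mistakes could survive and cancel the gain.
2. I'll keep the Unicycler draft, since Flye should end up about as accurate after full polishing.
3. I'll get the basecaller details from the log and run medaka once with the matching model. This is the step I must not skip. Four Racon rounds beforehand would gain very little, and I won't run Racon afterwards.
4. I'll give medaka's output four rounds of NextPolish with the short reads. Four POLCA rounds would do about as well. Pilon and ntEdit leave too much of the damage, and adding Polypolish after NextPolish is unlikely to help.
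5. I'll also run NextPolish on the untouched draft, because the evidence for this recipe is narrow and polisher rankings vary.
6. I'll align the two final versions with MUMmer and inspect each disagreement in both read sets, especially in repeats and homopolymers.

If we later obtain a HiFi reference, I'll mask regions with depth below 40, mapping quality below 40, or a second allele at least 40% as abundant as the first. Then I'll align each version, count substitutions and indels separately, and multiply by assembly length divided by aligned length. A difference of a few errors would be a tie.

I'll label the medaka file as an intermediate so that nobody uses it.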